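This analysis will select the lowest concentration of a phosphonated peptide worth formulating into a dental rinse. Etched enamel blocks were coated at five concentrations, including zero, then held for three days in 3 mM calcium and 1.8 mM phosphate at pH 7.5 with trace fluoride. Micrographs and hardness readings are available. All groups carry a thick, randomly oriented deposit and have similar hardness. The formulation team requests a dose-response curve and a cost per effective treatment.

The zero-dose blocks mineralized heavily, suggesting that spontaneous precipitation in this strongly supersaturated bath masked any peptide effect. A flat curve would therefore justify neither the cheapest dose nor abandoning the product.

Before fitting, we will rerun the series in artificial saliva for about six days with daily replacement. Because the explanation is inferred, we will verify that zero-dose blocks now gain little mineral. We will then fit hardness recovery, (treated − etched)/(sound − etched), against concentration, and cost the lowest dose giving near-maximal recovery with aligned crystals continuous with the enamel.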